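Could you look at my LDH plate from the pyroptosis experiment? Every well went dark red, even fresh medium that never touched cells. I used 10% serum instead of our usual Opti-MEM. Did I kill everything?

Probably not. Medium that never touched cells also turned red, so the likeliest cause is the serum, which contains its own LDH and can swamp the assay at 10%. Overdevelopment would make that worse, and phenol red adds a little background.

1. Confirm it by running cell-free Opti-MEM and your medium with and without serum. If only the serum wells darken, you have your answer. If all do, make fresh reagent and keep it out of the light.

2. Try to salvage the experiment. If your readings are within the linear range and the full-lysis control is well above the medium blank, subtract that blank. If they are saturated, dilute any leftover supernatant and controls five- to tenfold in PBS and repeat, although small differences may still be lost. Keep supernatants at 4°C, because freezing reduces LDH activity.

3. Next time, switch to Opti-MEM just before stimulation, or use 1% heat-inactivated serum if the cells need it. Include medium-only, untreated and full-lysis wells in the same medium.

4. Check the colour from about ten minutes onward, and stop while the full-lysis wells are below an absorbance of about 2 at 490 nm.

If you still have the cells, look at the untreated wells under the microscope. An intact, well-spread monolayer is the quickest reassurance that they survived.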